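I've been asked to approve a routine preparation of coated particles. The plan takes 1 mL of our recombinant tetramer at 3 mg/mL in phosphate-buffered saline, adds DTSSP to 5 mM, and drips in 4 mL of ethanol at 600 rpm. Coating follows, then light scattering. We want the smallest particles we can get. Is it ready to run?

Competing amines would be anyone's first worry, but phosphate-buffered saline has none. What stops me is the order: we'd be making contacts permanent while the material is still coming together. Clusters that would have separated can then stay joined, so a stabiliser probably ends up feeding growth.

Here ethanol brings the tetramers together with DTSSP already waiting. Bridging is an unproven explanation, but the trend is that more DTSSP during desolvation gives bigger particles. We'd start with oversized cores and might blame the coating.

I'll send it back with the crosslinker moved. We'll desolvate without it, spin at 15,000 × g for 15 minutes, and sonicate into 1 mL of amine-free buffer containing 3 mg/mL coating protein. Only then does DTSSP go in, at 5 mM for an hour at 4 °C, fixing core and shell together. After 15 minutes in 30 mM Tris, we'll pellet, redisperse, and measure recovery as well as size, hoping for roughly 200 to 230 nm.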